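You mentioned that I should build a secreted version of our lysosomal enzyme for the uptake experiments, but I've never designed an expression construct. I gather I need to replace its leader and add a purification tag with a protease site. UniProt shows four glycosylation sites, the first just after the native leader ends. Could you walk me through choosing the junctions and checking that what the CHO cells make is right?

I'd use a mouse Ig kappa leader, the complete mature enzyme, a short glycine and serine linker, a TEV site and a C-terminal His tag, in a CMV vector with a Kozak sequence. Build a native-leader version too, since overexpressed lysosomal enzymes are often secreted anyway.

- Join the new leader at UniProt's annotated cleavage site, keeping any propeptide, and check that SignalP predicts the same mature start.
- Keep every native residue before the first glycosylation site, because sites very near the cleavage point can be used poorly, and this glycan might carry mannose 6-phosphate for uptake. Avoid adding aspartate or glutamate here from the vector or a cloning site, since acidic residues just before such an early site can prevent its glycosylation. This doesn't happen in every protein, so check occupancy as below.
- Remove the native stop codon and put one after the tag. If the C-terminus is buried or processed, put the tag and TEV site after the leader instead.

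Sequence the plasmid, transfect a small culture and collect cells and medium after 48 to 72 hours.

- Blot both, and assay activity at acidic pH against mock-transfected controls.
- Confirm glycosylation with PNGase F, then check the purified protein's N-terminus and occupancy of all four sites by mass spectrometry.
- Test uptake with and without 5 mM mannose 6-phosphate, which should block it.

Do that uptake test before scaling up, because high expression can yield active but poorly phosphorylated enzyme. Exchange the medium into binding buffer before nickel purification, as some media strip the resin.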